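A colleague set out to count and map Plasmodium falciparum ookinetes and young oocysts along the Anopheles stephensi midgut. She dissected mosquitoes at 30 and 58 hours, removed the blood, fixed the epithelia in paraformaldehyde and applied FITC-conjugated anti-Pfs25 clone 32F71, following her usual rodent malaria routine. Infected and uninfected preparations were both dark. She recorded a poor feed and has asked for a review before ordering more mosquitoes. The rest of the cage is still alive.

Split a known infected batch and stain half unfixed and half after her fixation, with uninfected controls for each. Bloodmeal ookinetes are convenient for this. Clone 32F71 apparently fails on paraformaldehyde-fixed ookinetes, so her feed may have been excellent. Uninfected guts could never have warned her, because they are dark either way. Signal in only the unfixed half would implicate the fixation. An altered epitope is the likely reason, although that is unproven. She should not assume that a shorter fix is safe or that fixed oocysts will stain.

She should also keep the cage for conventional oocyst counts on day 10. Plentiful oocysts would mean that her early detection failed. Early and late counts can be similar in this mosquito, although oocyst death lowers late counts in some other pairings.

The repeat needs a different preparation for each stage.

For young oocysts, she should dissect at 56–62 hours and put intact, unfixed guts into FITC-32F71 in PBS. Detergent is unnecessary because Pfs25 is on the surface. Thirty minutes at room temperature is a starting point borrowed from homogenates, so the antibody needs titrating. She should wash, mount in a known orientation and image promptly within containment, looking for round, green-rimmed bodies on the basal side.

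For invading ookinetes, she should cut blood-filled guts from 28–32 hours into complete, oriented series of 2 µm sections, roughly 300–400 per gut, and read them with Giemsa at 400–1000×. Following each parasite between sections prevents double counting. Parasites outside the epithelium, those within it and oocysts need separate tallies. Flat sheets would require validating another antibody, acetone fixation or staining before fixation.

For bloodmeal stages, she can air-dry homogenate on coated slides and fix it for two minutes in ice-cold acetone before staining. Binding survives, but position is lost.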